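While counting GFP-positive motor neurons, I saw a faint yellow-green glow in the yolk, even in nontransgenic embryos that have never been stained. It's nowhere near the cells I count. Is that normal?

Yes, that's normal yolk autofluorescence. The yolk contains naturally fluorescent compounds, including flavins, which are excited by the same blue light as GFP and give a broad yellow-green glow. Seeing it in unstained, nontransgenic embryos tells you that it comes from the embryo itself, and since it's well away from your motor neurons, it won't affect your counts.

Carry on as you are, with the same illumination, exposure and gain across groups. It's worth saving one image of a nontransgenic sibling at those settings as a record of the background. If you ever automate the counting or measure GFP intensity, draw your region around the spinal cord and take the background from nearby trunk tissue, so that the yolk doesn't skew the threshold or subtraction.

For tidier pictures, mount the embryos on their sides and frame the trunk with the yolk ball outside the field. A bandpass GFP emission filter, around 500 to 550 nm, will also show less of the yellow glow than a longpass filter.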